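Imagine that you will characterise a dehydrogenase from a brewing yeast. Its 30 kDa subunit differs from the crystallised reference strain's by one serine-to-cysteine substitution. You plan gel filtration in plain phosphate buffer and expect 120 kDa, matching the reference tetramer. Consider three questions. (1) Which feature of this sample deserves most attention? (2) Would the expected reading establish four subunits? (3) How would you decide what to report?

(1) The extra cysteine matters, because it could link subunits in a buffer lacking reductant.

(2) No. Unreduced E. coli DE3 FabG elutes like its crystal tetramer but is mostly a disulfide-dependent hexamer requiring strain-specific Cys167. Whether this yeast enzyme behaves similarly needs checking.

(3) Start by confirming the sequence and running 10 µg on SDS-PAGE with and without β-mercaptoethanol. Use mass photometry near 100 nM and native mass spectrometry across 0.15–40 µM, adding a DTT comparison if reduction removes an upper band. Report the stoichiometry those masses give.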